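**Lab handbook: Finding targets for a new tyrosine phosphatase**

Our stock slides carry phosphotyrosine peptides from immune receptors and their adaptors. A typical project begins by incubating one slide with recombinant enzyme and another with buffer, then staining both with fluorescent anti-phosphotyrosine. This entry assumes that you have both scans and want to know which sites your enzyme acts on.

Call dim spots candidates for now, because bound protein or a contaminant can also reduce staining.

1. **Repeat with a catalytic mutant at matching concentration.** Compute 1 − (treated/buffer) for well-stained spots to see whether loss requires catalysis. Follow up shared hits, since cysteine mutants can trap substrates.
2. **Add 100 µM orthovanadate and, separately, 600 µM soluble phosphopeptide.** Protection implicates the active site, but cannot distinguish binding from turnover.
3. **Stain for the enzyme.** This reveals protein retained at hits.
4. **Strip treated and buffer slides before phosphotyrosine staining.** Use 6 M and then 3 M urea, 20 minutes each, and wash with water. Recovery indicates masking, while persistent loss supports chemical change.
5. **Always confirm product in solution.** Test top hits, a random non-hit and a known substrate, quenching at several times with 1% trifluoroacetic acid. HPLC of both peptide forms shows directly whether phosphate was removed. The non-hit should stay intact.
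6. **Fit initial rates to v = kcat[E][S]/(KM + [S]), spanning KM.** Compare kcat/KM with related enzymes. If even your best peptide is poor, try non-protein substrates suggested by structural relatives, because slides only rank what they carry.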